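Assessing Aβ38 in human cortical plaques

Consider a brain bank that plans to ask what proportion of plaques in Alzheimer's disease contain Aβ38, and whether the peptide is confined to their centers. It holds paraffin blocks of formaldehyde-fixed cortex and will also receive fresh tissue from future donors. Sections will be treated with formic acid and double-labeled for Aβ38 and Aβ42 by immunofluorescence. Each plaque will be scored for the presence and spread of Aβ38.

Compare fixatives on adjacent pieces of fresh cortex from the same donors before interpreting the archive. The reason comes from paraffin sections of APP knock-in mice. NL-G-F plaques show Aβ38 halos after paraformaldehyde (PFA) but are compact after Bouin's or Davidson's fluid. On sparse evidence, NL-F plaques reveal Aβ38 after Bouin's and not after PFA. Whether human tissue behaves similarly is not established, so its staining cannot be assumed to be independent of fixation.

Give one piece the bank's routine fixation and immerse its neighbor in Bouin's, remembering that picric acid is explosive when dry. Embed both alike and retrieve with formic acid. Double-label Aβ38 and Aβ42, stain for N-terminal Aβ, and compare edges and Aβ38 signal at identical imaging settings. Good Aβ42 staining is no substitute for this check, since it marks mouse plaques with either fixative.

If the pairs agree across donors, retain the routine protocol. If they differ, report the scores as fixative-dependent, compare donors within one fixative, and require independent evidence before treating either pattern as native.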